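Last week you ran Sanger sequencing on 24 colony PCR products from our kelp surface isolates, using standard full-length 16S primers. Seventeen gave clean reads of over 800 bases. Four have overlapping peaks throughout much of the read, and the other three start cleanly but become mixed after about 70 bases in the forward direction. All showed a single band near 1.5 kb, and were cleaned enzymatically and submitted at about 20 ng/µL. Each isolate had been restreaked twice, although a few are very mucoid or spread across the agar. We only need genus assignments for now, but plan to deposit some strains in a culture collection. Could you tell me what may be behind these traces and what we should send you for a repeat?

The four reads that overlap throughout most likely come from mixed cultures, while the three that become mixed after 70 bases probably reflect differing 16S copies within one genome. A small insertion or deletion in the V1 region puts copies out of step at about that position. Both situations give a single band, and your seventeen good reads suggest the preparation is fine.

For the three, request reverse reads from the existing products with 1492R or 907R. These should stay clean until they reach the variable site, giving enough sequence for a genus. Cloning or genome sequencing is only needed if you want the individual copies.

For the four, purify again, since mucoid and spreading colonies often carry companions through restreaking. Vortex a young colony thoroughly in sterile seawater, plate dilutions, and pick well-separated colonies early, using 2 to 3% agar to limit spreading. Send products from two or three colonies each, cleaned as before, in about 15 µL at 20 ng/µL. If they remain mixed, try extracted DNA, fresh cleanup reagents and an internal primer, since leftover PCR primer can also superimpose reads.

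Before depositing any strain, make its stock from the same purified culture you sequenced, and keep the plates an extra week or two to reveal slow contaminants.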